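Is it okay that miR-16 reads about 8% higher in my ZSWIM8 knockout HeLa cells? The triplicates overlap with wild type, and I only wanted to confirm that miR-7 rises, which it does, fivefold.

Yes, that's fine. An 8% difference with overlapping triplicates is ordinary measurement variation, equivalent to about a tenth of a cycle in qPCR. miR-16 isn't expected to respond to ZSWIM8 loss, so it's behaving as a control should.

It doesn't affect your conclusion either. Even if you normalised to miR-16 and the shift were real, it would only mean that your fivefold rise in miR-7 was really about 5.4-fold.

You have the confirmation you wanted, and there's no need to repeat it. Plot the individual replicates for both miRNAs, state what you normalised to, and carry on.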